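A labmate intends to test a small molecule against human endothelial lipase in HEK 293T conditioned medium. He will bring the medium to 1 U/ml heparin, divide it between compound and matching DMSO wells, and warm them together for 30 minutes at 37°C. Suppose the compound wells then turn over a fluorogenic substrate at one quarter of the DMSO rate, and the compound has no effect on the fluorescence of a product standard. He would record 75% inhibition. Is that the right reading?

Yes, his calculation holds: 1 − (compound rate / DMSO rate) = 1 − 0.25 = 0.75.

A reviewer might pause over the heparin, since 1 U/ml accelerates the decay of this enzyme in warm conditioned medium. That inflates apparent inhibition when a heparin-treated sample is compared with enzyme that received none. But he adds heparin before dividing the medium, and both sets of wells are warmed for equally long. His DMSO wells have undergone the same background decay, so it cancels in the ratio. They already serve as the heparin-only control, and further wells of that kind would add no new comparison.

This dose also blocks ANGPTL3, so a negative result with that protein would need retesting at 0.008 U/ml. He is testing a small molecule and, on these supposed numbers, seeing a clear effect.

He should record 75% inhibition under the stated conditions and move on to a concentration series with the same DMSO control.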